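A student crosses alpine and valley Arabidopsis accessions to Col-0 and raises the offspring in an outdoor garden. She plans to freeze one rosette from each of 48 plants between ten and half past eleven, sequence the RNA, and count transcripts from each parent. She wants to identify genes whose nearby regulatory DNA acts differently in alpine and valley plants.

Most people would harvest one group, then the other.

1. Why does that fail despite the shared Col-0 allele?

Alleles can respond unequally to changing conditions. Sampling order may alter more ratios than habitat does, although evidence across species is sparse.

2. What should she do instead?

She should alternate groups, fit precision-weighted log2(accession/Col-0) = habitat + block + a cubic in order, and count the genes responding to order and to habitat.

3. Could that model rescue consecutive harvests?

It could not do so reliably, because it would extrapolate. She must declare confounding and resample.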